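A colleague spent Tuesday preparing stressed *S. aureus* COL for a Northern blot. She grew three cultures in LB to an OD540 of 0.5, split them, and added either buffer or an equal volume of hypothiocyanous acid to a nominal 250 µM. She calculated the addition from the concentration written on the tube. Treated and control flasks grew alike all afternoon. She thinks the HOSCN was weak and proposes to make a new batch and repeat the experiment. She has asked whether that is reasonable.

Her reading is sound, and she should go ahead. A missing delay can be caused by the medium when cells are grown in RPMI with iron and glutamine, where even a good 250 µM dose has little effect on COL. Her cultures were in LB, however, at the standard density. Under those conditions, that dose should halt this strain for roughly two hours. There is no reason to change media or add a comparison between them, and the stock is the natural suspect.

She should run a new lactoperoxidase reaction on the day of the repeat and remove the enzyme with a filter. HOSCN is unstable, so a label is a poor guide to its present strength. Shortly before dosing, she should measure how much 2-nitro-5-thiobenzoate it bleaches. With a 1 cm cell, the molar concentration is ΔA412 times the dilution factor, divided by (2 × 14,150).

The cultures can be prepared as before, with three independent LB flasks divided at an OD540 of 0.5. Keeping that value steady matters because the bacteria break the oxidant down. She should treat the portions once with 0, 95, 135, 175 and 250 µM and continue her good practice of evening out the volumes with buffer. Four hours of readings will show both the halt and the return to normal growth.

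For the blot, she needs a concentration at which the cells are still clearly stalled when she collects them. That will probably be near 175 µM if she takes RNA at 30 minutes. Plating just before treatment and again at collection will show whether viable numbers have held, which later regrowth cannot establish.

Finally, she should probe for the HOSCN reductase gene *merA*. An increase on the order of 30-fold, together with a temporary stall and maintained counts, would show that the new batch is working as intended.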